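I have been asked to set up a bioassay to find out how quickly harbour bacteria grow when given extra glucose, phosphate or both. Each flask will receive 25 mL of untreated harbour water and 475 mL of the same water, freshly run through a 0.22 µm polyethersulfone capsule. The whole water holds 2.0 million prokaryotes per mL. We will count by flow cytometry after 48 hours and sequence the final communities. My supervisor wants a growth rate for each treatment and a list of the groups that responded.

The usual calculation would put the start at 5% of the harbour count, or 100,000 cells per mL, but that assumes the filtrate is empty. Fresh 0.22 µm filtrate of coastal water commonly keeps about a tenth of its prokaryotes, roughly 9-15% with polyethersulfone and different amounts with other materials.

My planning figure should be N₀ = N × [D + (1 − D) × f], where N is the whole-water count, D is the whole-water fraction and f is the fraction passing. With D = 0.05 and f = 0.12, I get about 330,000 cells per mL. Most of my starting cells will come from the filtrate. Ignoring them would add about 0.6 per day to every growth rate, so this is what I will do.

1. I will measure f as the filtrate count divided by the whole-water count, using our capsule and the full filtration volume. The default rests on limited coastal evidence, so each water batch needs its own measurement.

2. I will check that the cytometer threshold captures dim cells, because those that pass are smaller than average and mostly low in nucleic acid. I will not subtract the filtrate as a blank, since its cells are real.

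3. I will count every flask at time zero and compare the result with the formula. Growth will then be ln(Nₜ/N₀)/t from measured counts, with t = 2 days.

4. I will incubate filtrate alone alongside the treatments, because its cells can multiply.

5. I will sequence the starting mixture as my baseline, collecting both starting and final samples on 0.1 µm filters. Filtrate tends to be enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so a comparison with harbour water could make a mixing effect look like a nutrient response.

If we need cleaner medium, I will try a finer filter and recount, since some bacteria pass even 0.1 µm.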